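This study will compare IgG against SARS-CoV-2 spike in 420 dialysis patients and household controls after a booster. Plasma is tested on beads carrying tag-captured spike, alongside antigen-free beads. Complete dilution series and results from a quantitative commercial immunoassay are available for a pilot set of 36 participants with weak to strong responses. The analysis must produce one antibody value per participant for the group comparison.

The proposed endpoint is log(spike-bead signal / antigen-free-bead signal) at a 1/100 dilution. Readings will not be excluded merely because they lie near the top of a participant's curve. Individual plateaus can differ by orders of magnitude, and their height can reflect antibody level. Separately fitted EC50s remove that height, flattering participants with low curves and potentially obscuring a group difference.

Because the evidence for this choice is limited to one laboratory, the pilot will be used to confirm it. We will first plot the unscaled curves together. We will then compute the log ratio, the EC50 and the background-subtracted area under the curve over a fixed log-dilution range. Each will be compared with the commercial result by Spearman correlation and scatterplot.

If the log ratio performs as well as the area, remaining participants will be tested at one dilution. Otherwise they will be titrated. Strong samples that converge on a common ceiling will be diluted further. Every plate will carry a titrated positive pool, and groups will be compared by ranks.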